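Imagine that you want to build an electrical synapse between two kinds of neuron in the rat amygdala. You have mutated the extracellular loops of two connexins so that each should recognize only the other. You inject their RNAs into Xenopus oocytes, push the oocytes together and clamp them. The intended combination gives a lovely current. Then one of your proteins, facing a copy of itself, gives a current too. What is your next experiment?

Many of you will say more mutagenesis. But you have learned what a frog cell permits, and your synapse must work in a rat. Self-coupling can appear in oocytes and be undetectable in mammalian cells and animals. We know this from a single variant, and we don't know why, so you have to check yours. Repeat all three pairings in mammalian cells without native Cx43 and Cx45, recording from both cells. Do the partners couple while each self-pairing stays at background, with error bars excluding a meaningful leak? Then proceed. Return to mutagenesis if the unwanted current follows you.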